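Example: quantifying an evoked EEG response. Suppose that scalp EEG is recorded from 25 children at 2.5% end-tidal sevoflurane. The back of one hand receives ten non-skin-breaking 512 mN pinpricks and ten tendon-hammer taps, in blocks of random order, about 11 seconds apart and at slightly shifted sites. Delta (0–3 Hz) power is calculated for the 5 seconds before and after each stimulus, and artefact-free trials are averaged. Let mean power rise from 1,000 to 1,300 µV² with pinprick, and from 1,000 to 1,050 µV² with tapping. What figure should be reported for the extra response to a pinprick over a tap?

Each stimulus is first compared with its own baseline, because the anaesthetised brain produces substantial delta activity without any stimulation. Pinprick raises mean power by 1,300 − 1,000 = 300 µV², or 30%. Tapping raises it by 1,050 − 1,000 = 50 µV², or 5%. The tap shows how much change follows an innocuous mechanical stimulus to the same hand, so subtracting it gives the extra response to pinprick.

With stimuli only about 11 seconds apart, we might wonder whether one response lingers into the next baseline, which begins about 6 seconds after the previous stimulus. If the larger pinprick responses persisted appreciably, baselines in the pinprick blocks would be higher than those in the tap blocks. Both are 1,000 µV², so there is no sign of carry-over that would distort this comparison. Random block order also keeps gradual changes in anaesthetic depth from systematically favouring either stimulus.

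The subtraction should be made within each child and then averaged, with the confidence interval based on the 25 children, since repeated trials from one child are not independent. That interval cannot be calculated from the means alone, but the estimate can.

The figure to report is 300 − 50 = **250 µV² of additional delta power with pinprick**, equivalent to a rise 25 percentage points greater than with tapping.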